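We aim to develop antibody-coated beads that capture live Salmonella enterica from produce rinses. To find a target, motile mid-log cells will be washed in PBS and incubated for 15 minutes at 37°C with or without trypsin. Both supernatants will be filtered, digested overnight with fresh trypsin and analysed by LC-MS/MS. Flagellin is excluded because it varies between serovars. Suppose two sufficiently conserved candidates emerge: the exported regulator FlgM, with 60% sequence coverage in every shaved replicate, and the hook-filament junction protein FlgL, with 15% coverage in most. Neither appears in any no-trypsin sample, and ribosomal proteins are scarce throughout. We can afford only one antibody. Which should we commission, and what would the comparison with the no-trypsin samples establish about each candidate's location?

FlgM gives much the stronger signal, but a bead needs an epitope that stays attached to a living cell. Sequence coverage does not measure that. FlgM is small and largely disordered, so a few easily released peptides can cover most of it. FlgL is folded into a structure with only about eleven copies per flagellum, so modest coverage and occasional missed detections are unsurprising.

Their normal roles matter more. FlgM binds a sigma factor in the cytoplasm and is exported into the medium once the hook is complete, with no established surface anchor. FlgL is built into the junction between hook and filament, outside the outer membrane.

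The awkward observation is that FlgM is missing from the controls. Those supernatants are also digested overnight, so freely secreted protein should in principle be detectable. General lysis by trypsin is an unlikely explanation because ribosomal proteins are scarce, and carryover from the culture should affect both arms.

However, the arms differ in the form of the material reaching the filter. Intact FlgM could be lost on the membrane or tube walls while its peptides pass through. The cells are also alive for those 15 minutes, and damage to flagella might alter export. Neither explanation is demonstrated, but either could produce this pattern without any anchored FlgM.

The comparison therefore establishes only that recovery of each protein depends on trypsin being present before filtration. It does not establish surface attachment or antibody accessibility for either one. My case for FlgL rests on flagellar architecture, with which the shaving result is consistent. Its low copy number is a handicap that densely coated beads may partly offset, though flagella can shear off or be scarce on cells from produce.

I would commission the antibody against folded FlgL, aiming at its conserved, outward-facing regions. Before scaling up, I would make one check, comparing viable capture of wild-type and flgL-deleted cells after holding them in real produce rinse. I am confident that FlgL is the better choice, but only moderately hopeful that it will give efficient capture.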